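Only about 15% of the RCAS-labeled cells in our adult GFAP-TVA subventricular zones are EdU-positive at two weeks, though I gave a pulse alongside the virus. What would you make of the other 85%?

Most are probably cells that divided but either missed the pulse or diluted it. RCAS generally needs division to integrate, so EdU negativity is poor evidence that you labeled quiescent cells.

An EdU injection is available for only an hour or two and catches just the cells then in S phase. Virus can label cells dividing over a longer window, extending to days if you injected DF-1 producer cells. Two weeks also allows enough transit-amplifying divisions to dilute EdU below detection, while many labeled neuroblasts leave for the olfactory bulb. Together, those make 15% unsurprising.

The quickest check uses tissue you already have. Look for EdU in the bulb, and stain the subventricular zone for GFAP, Ascl1, DCX and Ki67. If the negative cells are mostly progenitors and neuroblasts, dilution fits well.

To separate the causes, harvest at three days, comparing your single pulse with continuous EdU from the time of injection, using about three mice each. High labeling after the single pulse points to later dilution or migration, while high labeling only with continuous EdU means the pulse missed them. If both stay low, check EdU detection in gut from the same animal, and inject TVA-negative mice to test for surviving producer cells or background signal.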